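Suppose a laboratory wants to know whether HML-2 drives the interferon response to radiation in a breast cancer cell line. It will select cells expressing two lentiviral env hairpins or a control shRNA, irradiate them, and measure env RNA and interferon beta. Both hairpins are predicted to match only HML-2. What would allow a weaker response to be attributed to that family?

Begin with what produces the data. The experimenter chooses which shRNA a cell receives, so the difference in interferon between the lines measures the effect of that treatment, including everything it changes.

The env assay establishes that HML-2 RNA is one of the things changed. It says nothing about other families, and the sequence search only predicts that they are spared. That prediction fails for one or more HML-2 pools in THP1 cells, where HERV9NC, HERVK3 and HERV4 RNA fall too. Whether breast cancer cells behave likewise is unknown, which is a reason to look.

Now consider two cultures, one losing only HML-2 and the other losing several families. Both could show less env and less interferon. The planned readings cannot separate them, so the other families must be measured directly. The procedure follows from that need.

1. A decrease is visible only where there is RNA to lose, and it need not respect relatedness. Choose about five expressed families, including distant ones.
2. Copies within a family vary. Align and cluster them, and place primers in each cluster's most conserved stretch.
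3. Signal from HML-2 could mimic a decrease, while genomic DNA could hide one. Exclude primers that amplify the target, and run controls without reverse transcriptase.
4. The claim concerns a response to radiation. Assay both sham and irradiated cells, in three biological replicates per line, beginning with the validation cDNA.
5. For each family, calculate ΔCt as family Ct minus reference Ct, and ΔΔCt as knockdown minus control. With efficient primers, the fraction remaining is 2^(−ΔΔCt). Find the confidence interval on the Ct scale and convert its limits.
6. A pool conceals which hairpin does what. If any family drops, test each alone, and replace one that lowers it when another silences HML-2 equally well without doing so.

The laboratory should claim specificity among the measured families only when their intervals exclude a meaningful loss. While others fall, it should report the interferon result as the effect of knocking down several families.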